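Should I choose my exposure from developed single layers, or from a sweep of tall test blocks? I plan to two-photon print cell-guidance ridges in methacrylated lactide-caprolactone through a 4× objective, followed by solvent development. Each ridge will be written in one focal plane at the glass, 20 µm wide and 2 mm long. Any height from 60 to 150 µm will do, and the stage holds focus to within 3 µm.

Focus drift would be the usual concern, but 3 µm is trivial against your height tolerance. Your first option does resemble a risky shortcut, in which a lone piece stands in for a whole assembly. In tall prints, single layers can overstate the usable layer spacing about fivefold, probably because weakly cured margins make joints that give way in solvent.

That failure requires one layer to rest on another. Your ridges occupy one focal plane, so a single layer is the very thing you are making, and blocks would tell you nothing you need.

Use the single layers. Vary power and speed on your usual glass, and judge them after development, since underexposed features can be visible and still wash away. Start near 35 mW for 12–60 mm/s, and take a setting comfortably above the survival threshold that gives a height within your range.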